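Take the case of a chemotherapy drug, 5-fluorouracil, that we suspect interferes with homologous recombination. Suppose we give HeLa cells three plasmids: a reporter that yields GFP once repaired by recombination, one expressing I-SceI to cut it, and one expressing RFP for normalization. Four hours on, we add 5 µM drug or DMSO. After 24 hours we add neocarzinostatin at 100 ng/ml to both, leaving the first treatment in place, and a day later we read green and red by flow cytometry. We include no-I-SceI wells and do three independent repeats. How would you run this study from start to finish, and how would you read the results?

The reporter turns green only after cutting and recombination, while red marks cells that took up DNA and can express it. We seed cells to remain subconfluent and transfect both arms from one master mix, keeping untransfected and single-colour wells for gating and compensation. We add drug or matched DMSO at four hours, then freshly diluted, light-protected neocarzinostatin 24 hours later. The next day we gate live single cells, collect at least 10,000 red events per sample, and calculate the fraction that are also green. We subtract each arm's no-I-SceI background and compare the three paired repeats as log ratios.

We might wonder whether fluorouracil could lower the signal simply by changing the cell cycle. That would mainly require holding cells in G1, where recombination is suppressed. However, it inhibits thymidylate synthase, and HeLa cells, with their weak G1 checkpoint, accumulate largely in S phase, when the recombination machinery is available. Arrest alone is therefore an unlikely explanation for a substantial fall. Both arms receive neocarzinostatin, and red fluorescence accounts for transfection and reveals any broad loss of expression.

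An unchanged green fraction would mean no detectable effect at this dose, and a rise would suggest more recombination. If our suspicion is right, we will see a consistently lower green fraction with red largely preserved, which we would read as fluorouracil impairing homologous recombination under these conditions.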